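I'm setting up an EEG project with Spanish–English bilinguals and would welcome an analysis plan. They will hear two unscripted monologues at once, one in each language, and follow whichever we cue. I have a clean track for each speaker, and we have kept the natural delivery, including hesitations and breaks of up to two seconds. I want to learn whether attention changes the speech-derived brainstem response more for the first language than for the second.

Zero the EEG during either speaker's long silences before you deconvolve. Those breaks evoke large cortical offset and onset responses that change with attention. Deconvolution smears them through zero lag and under wave V, so a straightforward peak comparison could mistake a cortical language difference for a brainstem one.

No cutoff is established for your material. Average unmasked 1–20 Hz EEG around pauses of different lengths, and mask the lengths that evoke responses, expecting half a second to be long enough. Find them in the separate tracks, and zero the EEG even when the other person keeps talking. Preserve timing, use the same masked EEG for both speakers, and note the fraction zeroed, because heavy masking can shrink responses.

Present every excerpt once attended and once ignored, in counterbalanced order. Merely balancing speakers leaves passage differences that can imitate attention.

Finally, plot long negative lags with and without masking. Once baselines agree, take the attended-minus-ignored difference in the 4–9 ms maximum within each language, then compare those differences.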